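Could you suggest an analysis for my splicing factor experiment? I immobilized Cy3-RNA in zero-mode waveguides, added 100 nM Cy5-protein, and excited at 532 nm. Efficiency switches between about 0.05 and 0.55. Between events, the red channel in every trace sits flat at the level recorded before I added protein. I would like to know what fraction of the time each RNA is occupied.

Use a standard efficiency cutoff. It becomes unreliable when labeled protein adheres to the waveguide and adds drifting acceptor light without dimming the donor. Such traces need a score that demands a donor drop, A × (D − D0)², where A and D are acceptor and donor intensities and D0 is the unbound donor level. Your red baseline stays flat at its protein-free value, so that stray light is absent. Correct for background and bleed-through, discard blinks and bleached frames, and calculate E = A/(A + D). Occupancy is the fraction of frames above your midpoint, 0.30.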